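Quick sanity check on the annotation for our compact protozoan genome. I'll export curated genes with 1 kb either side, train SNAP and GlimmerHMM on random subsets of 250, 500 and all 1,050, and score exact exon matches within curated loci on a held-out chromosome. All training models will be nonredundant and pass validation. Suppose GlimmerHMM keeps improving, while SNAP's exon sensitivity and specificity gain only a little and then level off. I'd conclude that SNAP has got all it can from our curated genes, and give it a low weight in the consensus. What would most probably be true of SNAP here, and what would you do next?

A plateau could be real saturation. At roughly 1.5 kb per gene, 250 genes supply nearly 400 kb of coding sequence, enough for a reasonable coding model, though splice sites could remain scarce if introns are rare. Redundancy and broken models are excluded, and scoring within curated loci avoids penalizing correct predictions of uncurated genes.

The flanks are harder to dismiss. The full export contains about 2.1 Mb of them, and SNAP learns its intergenic model from the sequence around the annotated genes. In a compact genome, neighbours may lie only 200 to 500 bases away, so half or more of each 1 kb flank could be coding sequence. Any neighbour missing from the training annotation is then treated as intergenic, which validation of gene structures will not catch.

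SNAP depends on the contrast between coding and noncoding composition. A background model trained largely on coding DNA weakens that contrast, risking missed exons and misplaced gene boundaries. Going from 250 to 1,050 genes roughly halves sampling error but leaves the contaminated fraction about the same, so the curve would flatten early. GlimmerHMM's improvement does not clear the export, because it trains differently and need not be equally sensitive.

SNAP is therefore more likely limited by mislabelled flanks than finished with what the curated genes can teach it. That is a moderately confident inference, dependent on the actual gene spacing. Before assigning a low weight, export the same genes with flanks trimmed to stop short of neighbouring coding sequence, perhaps 100 to 200 bases, and use matching lengths in fathom. Retrain both programs, score the same held-out loci, and set the consensus weights from those results.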